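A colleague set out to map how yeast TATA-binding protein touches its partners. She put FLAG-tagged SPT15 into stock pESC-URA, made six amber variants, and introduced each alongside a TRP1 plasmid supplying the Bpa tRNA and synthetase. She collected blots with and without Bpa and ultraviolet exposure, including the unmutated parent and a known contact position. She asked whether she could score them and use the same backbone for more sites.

Shifted bands on such blots form when Bpa is inserted at the amber codon and, under 365 nm light, bonds to a protein within about 3 angstroms. Their strength therefore reflects incorporation as well as proximity.

That makes the backbone worth a glance. Some LEU2 fragments bring along a leucine tRNA gene, and on pESC-LEU this is reported, in qualitative terms only, to hamper incorporation badly. Users of that vector should first delete the gene's HpaI–SfoI segment. Her plasmids are selected through URA3 and TRP1, however, and neither carries the LEU2 fragment. Her choice of an unmodified vector was sound.

She should score the blots in the ordinary way. Full-length protein from the amber variants should depend largely on Bpa, and the known contact should shift only when both Bpa and light were supplied. If those controls hold, other shifts with the same requirements indicate nearby proteins, while blank positions mean only that nothing was captured within Bpa's short reach. Further mutants can go into the same backbone.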